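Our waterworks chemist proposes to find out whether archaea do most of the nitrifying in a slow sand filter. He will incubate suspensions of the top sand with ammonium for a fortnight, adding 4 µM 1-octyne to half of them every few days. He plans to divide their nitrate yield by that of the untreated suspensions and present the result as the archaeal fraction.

Nitrate in an octyne bottle comes from archaea plus any bacteria still working. In shallow stream sediment slurries, bacteria keep multiplying despite repeated additions, so this calculation inflates the archaeal fraction. For filter sand, he should check by measuring bacterial amoA on the first and last days in both treatments.

If copies rise in neither, he should continue incubating. If they rise only in untreated sand, his calculation is reasonable, comammox aside. If they rise under octyne as nitrate forms, he should present the figure as "octyne-resistant nitrification."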